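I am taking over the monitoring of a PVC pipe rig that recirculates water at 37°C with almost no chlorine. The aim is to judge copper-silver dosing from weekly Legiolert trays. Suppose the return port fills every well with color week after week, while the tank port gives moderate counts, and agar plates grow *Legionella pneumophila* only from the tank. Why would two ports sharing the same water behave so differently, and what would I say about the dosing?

My first impulse would be to call the return a hot spot that survives treatment. But saturated trays beside plates without *L. pneumophila* point to interference. False positives can dominate one port, with most positive wells lacking detectable *L. pneumophila*, while another port gives true positives. That pattern is known from just one port on a loop like mine, so I can't say how common it is.

The likely reason is that other bacteria react with the substrate. *Pseudoxanthomonas indica* can be cultured from such wells, though something else, perhaps *Pseudomonas aeruginosa*, could be making the color. I don't know why one port would be singled out. What I can find out is whether my wells contain the target.

Above all, I must keep the trays and check each port separately, because a good result at the tank cannot vouch for the return. I'll pick five to ten positive wells at random per tray for *L. pneumophila* qPCR, covering every port at first and then any saturated, surprising or decisive tray. I'll also spike an aliquot of well contents with *L. pneumophila*. If that doesn't amplify, I'll dilute or purify the contents and rerun them.

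A matched comparison seems worth the labor here. From 1 L per port, I'll concentrate 850 mL on a 0.45 µm filter for qPCR and plating on buffered charcoal yeast extract agar. I'll plate with and without 30 minutes at 50°C, then incubate for 5 days at 36°C.

I mustn't scale the most probable number (MPN) by the fraction of wells that confirm, since this check gives no corrected concentration. Failed wells won't prove the pathogen absent either, and qPCR also detects dead cells.

Where wells consistently confirm, I'll report the MPN and drop to spot checks, rechecking when the dose changes. If the return's wells fail while the spike amplifies, I'll mark its MPN unreliable, keep confirming its trays, and judge the dosing from plates and confirmed results.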